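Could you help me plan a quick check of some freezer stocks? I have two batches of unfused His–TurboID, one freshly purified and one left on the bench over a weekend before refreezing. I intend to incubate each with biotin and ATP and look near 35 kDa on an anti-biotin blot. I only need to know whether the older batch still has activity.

A ligase gains a biotin band when it makes biotinyl-5′-AMP and that intermediate reacts with its own accessible lysines. Activity and self-labelling can therefore come apart, as with unfused AirID, which gives no detectable band even when active. Your enzyme is TurboID, which was evolved by selection for self-labelling, so your plan is appropriate.

1. Incubate equal amounts of each batch with biotin and ATP, starting with one hour.
2. Keep an unincubated sample of each, because TurboID can acquire biotin during expression and that label survives loss of activity.
3. Blot for biotin, and use anti-His to confirm the enzyme's position and loading.
4. Compare the gain in signal at that position, using the fresh batch as the positive control.

A clear gain means the older batch retains activity. If only the fresh batch gains signal, replace the older one. If neither does, check the biotin, ATP and exposure, since a strong starting band can hide an increase. There is no need to add an AviTag substrate, which TurboID may fail to label.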